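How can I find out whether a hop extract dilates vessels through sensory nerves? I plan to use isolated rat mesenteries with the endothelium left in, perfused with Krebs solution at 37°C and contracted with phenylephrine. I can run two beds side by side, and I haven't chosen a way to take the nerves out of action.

Best answer: Whichever way you choose, you will be defining a mechanism by its sensitivity to a treatment. Collateral effects on other contributors then get booked to that mechanism. Drugs used to measure autophagy illustrate this: with long exposure, they change reporter counts even in cells incapable of autophagy, possibly by upsetting other processes.

You will probably be advised to use capsaicin. Its collateral target is endothelial nitric oxide (NO), so an extract acting through NO could seem to need nerves.

Within an hour, the calcitonin gene-related peptide (CGRP) released by capsaicin suppresses stimulated NO production almost completely. Checking ordinary acetylcholine relaxation won't expose this, because prostanoids compensate.

Start with the antagonist CGRP(8–37) at 300 nM instead. If you also desensitize, run separate capsaicin and vehicle beds for an NO test. Perfuse 10 µM indomethacin for 15 minutes and maintain it, contract with 70 mM KCl replacing equimolar sodium, and give 100 nM acetylcholine when you would have given the extract.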